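Things that have been shut down often keep running a little, and favourable conditions can make that little count. Engineered *E. coli* offers an example. Its T7 promoters go on expressing genes even when repressor is saturating, and the leak grows as polymerase becomes more plentiful. A model that ignores this floor promises much tighter control than the cells deliver.

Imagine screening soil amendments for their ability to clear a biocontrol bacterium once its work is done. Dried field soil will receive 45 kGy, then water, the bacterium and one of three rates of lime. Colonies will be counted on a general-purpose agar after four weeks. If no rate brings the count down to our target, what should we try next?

Before adding more lime, ask whether the count could ever reach that target. The design assumes a baseline of zero without measuring it, and an incomplete shutdown sets a floor under any reading. Radiation is the repressor here, surviving soil bacteria are the leak, and nutrients from dead cells provide the drive. A useful amendment could be discarded because other organisms keep the plates full. The match has one limit: a promoter's floor can be measured at steady state, whereas this one may climb for weeks from below detection.

A dose of 45 kGy is no proof of sterility, since *Deinococcus* can persist in dried soil through repeated heavy irradiation, at a frequency nobody can yet give you. So first identify the colony types by strain-specific PCR, and incubate uninoculated soil at each lime rate for the full four weeks. If it yields colonies, autoclave all the moist soil before repeating, starting at 123°C for 20 minutes per 50 g bottle, and retest. Judge the lime only by colonies confirmed as your strain.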